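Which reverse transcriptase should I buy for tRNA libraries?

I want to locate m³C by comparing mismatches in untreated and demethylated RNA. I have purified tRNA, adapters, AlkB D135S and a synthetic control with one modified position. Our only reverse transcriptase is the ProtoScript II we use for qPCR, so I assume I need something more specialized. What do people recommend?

The enzyme you own is the best starting point. ProtoScript II copies past m³C and frequently miscopies it, giving mainly C-to-T changes. Shopping by reputation would lead you to HIV-1 RT for its low fidelity or RT-1306 for its m¹A bypass, but neither trait establishes an advantage at m³C.

Use the supplied buffer, 1 mM dNTPs and 10 mM DTT for an hour at 42 °C. For tRNA, add 16 hours at 35 °C, a precaution of uncertain benefit. Spike in your control before 3′ ligation, and put the second adapter on the cDNA so that you can count stops.

Begin with cytidines having at least 20 reads and 20% non-C calls, and keep those where AlkB at least halves the rate. Serine and threonine tRNAs provide positive checks at position 32. Novel sites need separate confirmation.

Support for this choice covers little sequence or buffer variety. You can assess any alternative on your control by dividing mutated read-through reads by all reads reaching the site, with stops included.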